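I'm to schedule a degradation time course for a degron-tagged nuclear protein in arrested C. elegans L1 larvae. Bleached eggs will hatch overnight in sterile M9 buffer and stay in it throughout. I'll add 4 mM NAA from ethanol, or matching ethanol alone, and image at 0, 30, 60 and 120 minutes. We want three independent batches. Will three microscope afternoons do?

That dose makes me pause, because a treatment that also cuts the food supply can get credit for what hunger does. On seeded plates, 4 mM NAA from ethanol shares IAA's drawback of supporting poorer lawns than the potassium salt in water. Nobody knows why, but treated worms can end up with less food than controls, and sorting that out would add days.

For that to happen, though, there must be bacteria whose growth can suffer. My tubes have none. Both groups are unfed by design, and the answer we want concerns arrested larvae, so the auxin can't open a feeding gap between them.

I'll keep the NAA stock and book three afternoons, bleaching one batch the day before each. Treated and control tubes will run together, and I'll divide background-subtracted nuclear fluorescence by the control mean at each time.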